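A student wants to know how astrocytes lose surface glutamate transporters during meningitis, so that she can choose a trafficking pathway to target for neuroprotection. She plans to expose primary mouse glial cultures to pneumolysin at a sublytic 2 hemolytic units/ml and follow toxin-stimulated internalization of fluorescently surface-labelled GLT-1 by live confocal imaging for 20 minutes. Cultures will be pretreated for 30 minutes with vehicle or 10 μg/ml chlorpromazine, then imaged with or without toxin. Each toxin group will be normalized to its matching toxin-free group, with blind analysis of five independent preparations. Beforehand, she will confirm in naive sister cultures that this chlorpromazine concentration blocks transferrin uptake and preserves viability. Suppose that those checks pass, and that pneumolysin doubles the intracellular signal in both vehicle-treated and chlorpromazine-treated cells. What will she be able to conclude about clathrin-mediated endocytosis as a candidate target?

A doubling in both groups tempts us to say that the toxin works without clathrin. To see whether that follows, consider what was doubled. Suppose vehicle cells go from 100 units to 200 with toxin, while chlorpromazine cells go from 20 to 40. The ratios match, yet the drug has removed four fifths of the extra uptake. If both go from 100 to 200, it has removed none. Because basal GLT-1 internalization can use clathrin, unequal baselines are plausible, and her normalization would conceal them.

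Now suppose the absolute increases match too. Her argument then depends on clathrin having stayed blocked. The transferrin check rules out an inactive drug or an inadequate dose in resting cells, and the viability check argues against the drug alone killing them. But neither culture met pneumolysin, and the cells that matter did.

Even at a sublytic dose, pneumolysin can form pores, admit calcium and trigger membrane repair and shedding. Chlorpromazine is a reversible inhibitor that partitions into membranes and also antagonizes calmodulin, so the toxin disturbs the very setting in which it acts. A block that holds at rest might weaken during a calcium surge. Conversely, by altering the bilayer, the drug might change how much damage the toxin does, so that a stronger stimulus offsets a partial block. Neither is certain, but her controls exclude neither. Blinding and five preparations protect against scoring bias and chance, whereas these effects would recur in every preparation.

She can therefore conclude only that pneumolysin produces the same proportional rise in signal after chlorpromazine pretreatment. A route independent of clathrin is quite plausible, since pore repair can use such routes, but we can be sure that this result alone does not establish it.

What would reveal whether the two toxin groups suffered the same injury? Transferrin could stay fully blocked while more heavily damaged cells took in label through leaks or repair, so she needs to measure the damage itself. A dose that is sublytic in vehicle may no longer be sublytic in a membrane loaded with chlorpromazine, and the control given only the drug cannot correct for that.

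She should keep clathrin as a candidate and repeat the four conditions with propidium iodide, scoring the fraction of permeabilized cells during the 20 minutes of uptake. She should also include lower toxin doses, looking for one that still stimulates internalization but at which chlorpromazine adds no damage. That gentler stimulus is less likely to disturb the block, and it is the right place to compare absolute increases. If inhibition appears there and vanishes only where permeabilization rises, her original result cannot identify the route. If uptake remains undiminished in intact cells, another pathway becomes more credible.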